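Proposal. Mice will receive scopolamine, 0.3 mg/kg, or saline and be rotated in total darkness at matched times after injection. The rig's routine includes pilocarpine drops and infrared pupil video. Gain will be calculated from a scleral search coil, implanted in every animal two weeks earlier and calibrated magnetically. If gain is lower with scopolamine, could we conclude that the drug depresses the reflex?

Review. Some will worry that a coil loads the eye, but both groups carry one. I also paused over a preparatory drug whose receptor is blocked by the treatment. That arrangement can disable the preparation in one group, and it corrupts the result if the readout relies on it. In video oculography, scopolamine prevents pilocarpine from adequately constricting the pupil, which is why brimonidine/timolol is added to restrain the dilator.

Your treated mice may well have wide pupils and poor video. However, your gains come from a voltage set by the coil's orientation, whatever the pupil's diameter. In total darkness, a wider pupil cannot change visual input either. A reliably lower gain would therefore support your conclusion. Keep the routine drops as they are, and compare coil-derived eye amplitude divided by table amplitude between the groups.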